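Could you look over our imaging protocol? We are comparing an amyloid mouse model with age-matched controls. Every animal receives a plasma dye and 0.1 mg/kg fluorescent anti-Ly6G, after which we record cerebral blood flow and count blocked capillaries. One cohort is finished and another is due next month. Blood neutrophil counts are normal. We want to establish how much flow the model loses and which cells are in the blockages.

The usual approach is to label everyone and trust identical injections to cancel out. That fails if the genotypes respond differently. Even without depleting neutrophils, anti-Ly6G can raise flow in amyloid mice, probably by weakening adhesion. Controls have few stalls to release, so the gap narrows. Your first cohort may already be partly rescued, even if you saw labelled cells stuck in vessels.

Low-dose evidence is limited and results differ between labs, so use next month's animals to check this in your own model.

Begin with plasma dye alone. Record resting flow and count stalls as stationary shadows in the plasma. Report the model's deficit from these recordings, or from a separate antibody-free cohort.

Give anti-Ly6G last to identify the cells, bearing in mind that stalls may now be fewer and shorter.

Keep following the same regions through your normal imaging period. Do this in both genotypes, with vehicle or isotype groups to account for drift. Test the genotype-by-treatment interaction, which asks whether the antibody changes flow more in one genotype.

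Provided the ages match, this also calibrates your finished cohort. Let d be its observed fractional deficit, and let a and w be the fractional rises caused by antibody in model and control mice. Then:

Untreated deficit ≈ 1 − (1 − d)(1 + w)/(1 + a).

Propagate the uncertainty in all three inputs, and compare the answer with the new cohort's baseline deficit.

If calibration proves impossible, describe the existing result as the deficit after anti-Ly6G and a probable underestimate of the untreated deficit. Do not borrow another lab's factor or scale down from a higher dose, because the response need not be proportional.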